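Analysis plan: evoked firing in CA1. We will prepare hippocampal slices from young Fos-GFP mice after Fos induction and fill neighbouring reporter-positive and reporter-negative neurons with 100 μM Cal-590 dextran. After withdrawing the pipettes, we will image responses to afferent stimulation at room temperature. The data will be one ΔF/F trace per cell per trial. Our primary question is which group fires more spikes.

Under these conditions, Fos-high cells give smaller peak ΔF/F for the same spikes, so a common conversion risks undercounting their firing. Any firing comparison will therefore require calibration of both groups.

In several animals, we will patch and image neighbouring cells with the experimental preparation, temperature, dye and optics. We will evoke 1, 3, 5, 7 and 9 spikes at 50 Hz using 4-ms pulses, then compare peak and integrated ΔF/F per recorded spike and the fraction of spikes recovered at experimental noise levels.

Agreement within narrow confidence intervals will justify shared settings for those conditions and that time after induction. Otherwise, we will first try dividing the high-to-low ratio of integrated ΔF/F per second by g, the high-to-low ratio of integrated signal per spike. This correction is unvalidated and assumes roughly linear responses and an unchanged g during the experiment. We will propagate uncertainty across animals and give a range if g depends on spike count.

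If neither calibration nor electrical spike recording is feasible, we will restrict our conclusions to fluorescence.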